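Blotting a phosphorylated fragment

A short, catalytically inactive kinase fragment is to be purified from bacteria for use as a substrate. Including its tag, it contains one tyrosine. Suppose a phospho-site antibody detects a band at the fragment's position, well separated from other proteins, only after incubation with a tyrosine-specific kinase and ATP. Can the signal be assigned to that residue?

It can. Assignment is risky when a protein offers several tyrosines. For example, the phospho-HIPK2 (Tyr361) antibody used for DYRK1A Tyr321 still detects the truncated rat Y321F mutant made in bacteria, which a kinase-dead control fails to reveal. There, one reports tyrosine autophosphorylation and blots the phenylalanine mutant alongside before naming a site.

This fragment has no second tyrosine to phosphorylate. Its band is resolved from other proteins and depends on a tyrosine-specific enzyme and ATP. No mutant is needed, so report phosphorylation of the fragment's sole tyrosine.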